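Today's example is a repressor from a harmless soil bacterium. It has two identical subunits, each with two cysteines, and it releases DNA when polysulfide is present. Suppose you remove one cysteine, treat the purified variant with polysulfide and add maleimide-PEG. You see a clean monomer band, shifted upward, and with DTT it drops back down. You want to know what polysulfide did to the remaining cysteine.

Most of you will answer that it made a persulfide. You do have evidence that sulfur went in. But when did you see that the protein was a monomer? Only after you labeled it. Polysulfide can tie subunits together, and labeling can undo the tie, leaving PEG that DTT removes. Every molecule in your tube could have been a covalent dimer, however clean the band looks.

So here is the experiment. Take the wild type, both single-cysteine variants and a version with no cysteines, each at 20 µM and pH 8. Make a reduced sample with 1 mM DTT, an oxidized one with 5 mM copper(II) chloride, and a test sample with 0.5 mM polysulfide. Allow 15 minutes at 30 °C.

Now split each three ways. One part gets no label, and please underline that one. Another gets 1 to 5 mM maleimide-PEG. The last gets the label and then excess DTT. Run them together by non-reducing SDS-PAGE, and do not boil them.

Read the unlabeled lane first. Dimer intensity over the sum of dimer and monomer tells you how much was crosslinked. Was your variant already monomeric? Then removable PEG does support a persulfide or a longer chain. Was it a dimer that became PEGylated monomer? Then suspect a sulfur bridge. Did the dimer last until you added DTT? That fits a plain disulfide, and it is why your copper control would never have alerted you.

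Ask those questions afresh for every variant. The wild type may hardly dimerize, because its cysteines can bridge each other, and that internal bridge can resist labeling.

Then weigh the proteins, with and without iodoacetamide. Count 32 daltons per sulfur, 57 per alkylation and 89 for a trapped persulfide. Added sulfur with no alkylation separates a polysulfide bridge from a disulfide. Look in the dimer range as well, since MALDI can show you monomers when the gel shows dimers.

All this rests on qualitative gels of one repressor, and the mechanism is inferred. Leftover polysulfide might contribute, but desalting is not a proven cure. Keep that underlined lane, and if you lack it, report both possibilities.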